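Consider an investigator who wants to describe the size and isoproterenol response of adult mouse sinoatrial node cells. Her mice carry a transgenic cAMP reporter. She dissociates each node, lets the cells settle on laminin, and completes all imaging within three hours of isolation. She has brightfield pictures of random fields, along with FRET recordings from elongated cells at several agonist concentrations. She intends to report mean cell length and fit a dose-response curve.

Her plan is sound, and the ordinary analysis applies.

Preserving shape becomes a concern when these cells spend about 40 hours in culture, usually while a vector expresses a sensor. Over that time they shorten and round up, even in 10 mM butanedione monoxime (BDM), although a few still look fresh. Such cultures call for 20 µM (S)-nitro-blebbistatin, which maintains both length and spindle fraction. Ordinary blebbistatin at about 6.5 µM maintains length but loses some spindles. Results differ among laboratories, so anyone culturing the cells should check whole fields at 0 and 40 hours.

Here the mouse supplies the reporter, and imaging ends within three hours. The cells never undergo prolonged culture, so she needs neither a culture supplement nor a comparison of supplements. She proceeds as follows.

1. Calibrate the brightfield images against a stage micrometer.
2. Trace each elongated cell along its midline from tip to tip, and state that the mean excludes rounded cells. Fresh cells should average roughly 90 µm.
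3. Subtract background from both fluorescence channels, apply the usual bleed-through correction, and calculate each cell's FRET ratio over time.
4. Express the plateau response at each concentration as (R − R₀) / R₀, where R is the plateau ratio and R₀ is the baseline ratio.
5. Plot the response against the logarithm of isoproterenol concentration, and fit a sigmoid to obtain the maximum response and the half-maximal concentration.
6. Summarize lengths and fitted values by isolation, since cells from one animal are not independent, and give the numbers of cells and animals.

She can report these values as properties of freshly isolated cells, just as she intended.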